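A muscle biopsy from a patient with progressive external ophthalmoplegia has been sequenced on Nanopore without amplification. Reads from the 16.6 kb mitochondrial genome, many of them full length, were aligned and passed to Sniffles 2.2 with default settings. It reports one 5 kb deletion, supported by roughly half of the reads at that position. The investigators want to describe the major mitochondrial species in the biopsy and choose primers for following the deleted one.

Begin with how a deletion appears in reads. Molecules lacking a segment produce a junction and add no coverage inside it. If their fraction is f, then inside depth divided by outside depth is approximately 1 − f. With half the molecules deleted, the ratio is 0.5.

For candidates longer than 50 kb, Sniffles requires that ratio to fall below roughly 0.66. The margin is narrow, so fluctuating coverage can remove a true call. This is how a large nuclear gene can show one deletion while a longer one goes unreported.

A deletion cannot, however, exceed the molecule that it came from. This genome is 16.6 kb, so no deletion within it reaches the filter, and changing `--long-del-coverage` would rescue nothing.

The ordinary analysis therefore follows. Keep the default call, inspect its junction, and estimate f as deleted reads divided by deleted plus intact reads at the site. Treat that fraction as approximate, since molecule length affects sampling. Report the 5 kb deletion as the major deleted species, and place primers on either side of its junction.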